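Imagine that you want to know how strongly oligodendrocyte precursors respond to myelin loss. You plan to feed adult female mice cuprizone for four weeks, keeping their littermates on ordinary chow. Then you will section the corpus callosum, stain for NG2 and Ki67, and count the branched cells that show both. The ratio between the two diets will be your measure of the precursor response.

Now, what else in that tissue divides and has branches? Microglia do. In adult male rats, dividing microglia can label for NG2, and most hold on to their processes. A week after 10 Gy of radiation, young adults have about eight times as many dividing microglia. In your cuprizone-fed mice, microglia may likewise slip into the precursor count.

So spend a little on one more antibody, Iba1. Stain a few brains from each diet for all three markers, with single-color controls and one control missing the NG2 primary. Step through the cells on the confocal, half a micrometer at a time. Of the NG2+/Ki67+ cells, what fraction have Iba1+ cytoplasm wrapped around the nucleus? Call that c.

Your corrected ratio is the original ratio times (1 − c_cuprizone)/(1 − c_chow). Notice that you need both diets, because the ratio is exaggerated only when cuprizone raises c.

If c is trivial on both diets, use your original count. If either value is substantial, begin by setting the Iba1+ cells aside, test that sorting against the precursor marker PDGFRα, and show the two populations side by side.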